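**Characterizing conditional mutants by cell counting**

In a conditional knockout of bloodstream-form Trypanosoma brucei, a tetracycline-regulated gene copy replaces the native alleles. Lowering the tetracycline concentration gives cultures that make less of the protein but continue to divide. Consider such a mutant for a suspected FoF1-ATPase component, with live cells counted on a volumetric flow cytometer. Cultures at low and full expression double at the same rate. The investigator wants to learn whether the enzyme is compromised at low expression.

Challenge both cultures with carboxyatractyloside, which blocks the carrier importing the enzyme's ATP. Spare capacity keeps untreated growth normal, and direct inhibition with oligomycin may shift EC50 only about twofold. Carrier inhibition can shift it tenfold or more.

Count survivors across ten threefold-spaced doses reaching the millimolar range, normalize each culture to its drug-free control, and divide the full-expression EC50 by the low-expression EC50. Because the evidence comes from few RNAi lines, first compare both drugs on a known subunit mutant. Confirm hits with native gels and a carrier blot.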